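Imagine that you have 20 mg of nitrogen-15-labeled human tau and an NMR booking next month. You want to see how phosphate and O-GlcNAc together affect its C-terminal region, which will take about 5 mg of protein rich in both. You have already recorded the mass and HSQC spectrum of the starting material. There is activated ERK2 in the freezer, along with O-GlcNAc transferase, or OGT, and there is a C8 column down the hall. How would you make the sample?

Many of you will reach for the kinase, because heavily phosphorylated tau takes up about 1.4 times as much sugar. But OGT leaves the job unfinished either way, so ask how you will collect the molecules it has modified well. C8 can do that while tau has no phosphate. Add even four or five phosphates and the enrichment disappears, probably because the assorted phosphoforms hide the sugar's tiny effect on retention. ERK2, meanwhile, adds nearly the same total with or without sugar. So we glycosylate, enrich, recycle, and phosphorylate last.

Start with tau at about 0.8 mM, OGT at 10 µM and UDP-GlcNAc at 10 mM. Give them three full days at pH 7.6 and 31°C. Heat to 75°C for fifteen minutes, spin, and load the supernatant on C8. Take narrow cuts along a 25-minute gradient of roughly 20–40% acetonitrile in 0.1% TFA.

Now measure each cut by MALDI-TOF. Subtract the mass of your labeled starting tau and divide by 203 Da. That is the average number of sugars, and you should see it change across the peak. Save the best cuts, with your 5 mg target in mind. Freeze-dry the others, desalt them into ammonium bicarbonate, dry them again, and repeat the reaction and separation. Together, the two rounds should leave you 6 or 7 mg at around two sugars per molecule.

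At last you may thaw the kinase. Incubate the desalted pool at 100 µM with ERK2 and Mg-ATP for five hours at 37°C, alongside a control without sugar. Heat, spin, desalt and dry all of it. Each additional 80 Da represents one phosphate.

For site occupancy, divide the modified HSQC intensity by the sum of modified and unmodified intensities, including any split peaks. Expect even the main sugar site to be only a little over half filled. We do not know precisely how much this beats the opposite order, so compare small batches if that margin matters to you.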